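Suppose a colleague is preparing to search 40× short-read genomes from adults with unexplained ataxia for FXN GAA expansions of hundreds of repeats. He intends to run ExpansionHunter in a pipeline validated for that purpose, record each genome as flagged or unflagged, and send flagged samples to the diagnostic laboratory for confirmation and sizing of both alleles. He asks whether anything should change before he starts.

The plan is sound. Short reads do cause trouble at this locus when the job is to measure longer normal alleles precisely. In that setting, calls can disagree with long-read amplicons in most carriers, and HipSTR often reports only the shorter allele. A study comparing normal lengths between haplotypes would need amplicons from all its participants.

His question, however, concerns expansions of hundreds of repeats, and his output is a flag for follow-up. Miscounting a normal allele by a few units, or confusing a longer normal allele with a short one, leaves that person in the same category. Screening for large expansions is an appropriate use of short reads when the caller is validated and the hits are sized afterwards, and he has arranged both. Sequencing amplicons from the entire cohort would spend DNA, money and time refining numbers he will never use.

He should run the screen with its validated settings, refer the flagged samples as planned, and take the reported allele sizes from the diagnostic laboratory.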